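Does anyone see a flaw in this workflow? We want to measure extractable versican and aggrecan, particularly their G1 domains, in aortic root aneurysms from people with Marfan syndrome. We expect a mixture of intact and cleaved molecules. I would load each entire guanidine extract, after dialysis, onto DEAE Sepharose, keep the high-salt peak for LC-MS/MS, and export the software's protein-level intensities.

Loading the entire extract is the flaw. With partly cleaved aneurysm proteoglycans, G1 peptides come out weaker in the high-salt peak than in the starting material, even as proteoglycans overall are enriched. Versikine, the free G1 piece of versican, parts company with that peak, and aggrecan's free G1 probably does too. Your protein-level export could conceal this, especially as G3 signal tends to climb.

Hold back a portion after dialysis, deglycosylate and digest it, and take total extractable G1 from that. Report G1 and G3 individually beside the protein intensities.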